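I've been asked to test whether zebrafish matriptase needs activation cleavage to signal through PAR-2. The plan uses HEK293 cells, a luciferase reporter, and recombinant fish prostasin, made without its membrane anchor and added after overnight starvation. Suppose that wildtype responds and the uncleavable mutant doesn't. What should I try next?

I'd be replacing a tethered protein with a free-floating piece of it. Molecules often rely on their surroundings to hold them in a working arrangement, and a handicapped version may need that help when the normal one can manage without. I remember that a shortened enzyme can be inactive when mixed with its separately purified partner, yet work when the two are made together, probably because the partner prevents clumping. The full-length enzyme works either way and gives no warning.

My mutant could be like that shortened enzyme, with wildtype as the falsely comforting control. I'd end up calling a dispensable cleavage essential.

Mammalian matriptase does behave this way. Zymogen-locked R614Q is silent with soluble prostasin but roughly matches wildtype when active, anchored prostasin is coexpressed, probably because they then share a membrane. For the fish proteins this is only a suspicion, so cotransfection comes next.

I'll start with 100 ng each of full-length prostasin, matriptase, HAI-1 and PAR-2 plasmids per well of a 24-well plate, plus reporters. I'll cross each variant with empty vector, active prostasin and inactive prostasin, and carry mammalian R614Q with its own partner as a positive control. If the first negative is false, the fish mutant should now signal with active prostasin.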